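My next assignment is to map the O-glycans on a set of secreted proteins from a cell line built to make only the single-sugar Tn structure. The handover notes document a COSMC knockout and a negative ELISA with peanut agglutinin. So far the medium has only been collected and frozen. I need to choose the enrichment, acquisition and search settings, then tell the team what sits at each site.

"Only Tn" is still an assumption. With the chaperone gone but C1GALT1 intact, these cells might make minor core 1, whatever the ELISA says. My software cannot report a glycan I leave out. Support for this is sparse and labs get differing results, so I have to look for myself.

The key decision is therefore to put Hex1HexNAc1 (+365.1322 Da) beside HexNAc (+203.0794 Da) in my first search. Both will be variable on serine and threonine, with mixed and fully occupied peptides permitted.

I'll enrich with Jacalin to keep both structures, as VVA could lose core 1. If I leave sialic acids on and see m/z 274.092 or 292.103, I'll allow +291.0954 Da per NeuAc.

Then I'll test candidates for m/z 366.140 and a 162.0528 Da offset from the all-Tn form. I need electron-transfer spectra because galactosylated core 3 mimics core 1 plus Tn by mass. Uncertain sites stay ambiguous, intensity ratios stay approximate, and unexplained hexoses get a second look.

Should the team require no core 1, we'll need a C1GALT1 knockout with its product checked.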